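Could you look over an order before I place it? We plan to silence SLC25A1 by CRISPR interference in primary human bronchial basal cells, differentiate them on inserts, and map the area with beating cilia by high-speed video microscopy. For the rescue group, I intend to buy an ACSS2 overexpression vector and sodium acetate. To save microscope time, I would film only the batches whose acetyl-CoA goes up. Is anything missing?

Your filter for filming uses acetyl-CoA, which can rise without any rescue. ACSS2 raises the total in human airway basal cells, yet after SLC25A1 knockdown, overexpressing it with acetate leaves even less ciliated differentiation. Silencing by CRISPR interference blocks the same export step, so start by replacing citrate.

Order a vector for SLC13A5, the citrate importer these cells barely express. Culture the transduced cells with and without added citrate, and verify that citrate rises inside them. Look for partial recovery in the supplemented group. Film every batch at about three weeks, and base your conclusion on ciliated area and FOXJ1 mRNA.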